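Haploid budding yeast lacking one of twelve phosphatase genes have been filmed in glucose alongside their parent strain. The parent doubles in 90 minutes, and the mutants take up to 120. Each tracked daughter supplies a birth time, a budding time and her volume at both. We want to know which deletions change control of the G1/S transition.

Score minutes in G1: bin daughters by birth volume, subtract the parent's median duration from the mutant's, and average over bins.

To see why, start from exponential growth at rate μ for time T, which gives ln(V_bud/V_birth) = μT. At fixed birth size, T barely depends on μ for doubling times of 86–124 minutes. Log gain therefore scales with μ. A normally timed 120-minute mutant achieves 90/120 of the parent's gain, mimicking inhibitor loss, while one whose G1 is a third longer looks normal.

T's constancy is empirical, so verify it by slowing the parent with other carbon sources.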